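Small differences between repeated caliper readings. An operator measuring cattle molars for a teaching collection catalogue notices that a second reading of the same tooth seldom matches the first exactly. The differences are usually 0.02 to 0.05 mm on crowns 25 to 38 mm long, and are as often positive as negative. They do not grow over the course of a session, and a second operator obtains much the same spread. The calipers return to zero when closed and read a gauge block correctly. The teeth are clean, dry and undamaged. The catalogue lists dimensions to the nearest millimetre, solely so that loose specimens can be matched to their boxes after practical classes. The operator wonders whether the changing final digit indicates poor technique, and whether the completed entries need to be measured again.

The technique is sound, and the entries do not need measuring again. Differences of 0.02 to 0.05 mm are normal for calipers on a curved crown, where the contact points and pressure vary slightly each time. The gauge block check, lack of drift and similar spread from a second operator all support this.

The largest of these differences is only a twentieth of the catalogue's rounding unit. A tooth very close to a half millimetre may occasionally round the other way, so anyone matching specimens to boxes should allow 1 mm either side. The operator can carry on with one reading per dimension.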